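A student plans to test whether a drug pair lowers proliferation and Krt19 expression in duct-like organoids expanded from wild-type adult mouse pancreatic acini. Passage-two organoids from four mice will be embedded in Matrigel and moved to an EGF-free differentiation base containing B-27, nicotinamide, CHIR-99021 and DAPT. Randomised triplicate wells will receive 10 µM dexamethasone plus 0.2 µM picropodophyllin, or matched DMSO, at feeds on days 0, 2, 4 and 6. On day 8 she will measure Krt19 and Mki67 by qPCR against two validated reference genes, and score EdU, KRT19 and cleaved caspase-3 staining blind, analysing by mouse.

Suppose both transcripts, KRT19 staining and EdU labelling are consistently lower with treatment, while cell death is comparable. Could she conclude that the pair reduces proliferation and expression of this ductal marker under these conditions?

What else could make these organoids look less proliferative and less ductal? I start with the solvent and the matrix. DMSO can affect differentiation, but it is matched, and Matrigel supplies residual growth factors to both arms. Matrigel or the albumin in B-27 might bind some drug, but that would tend to weaken a response rather than create one.

The medium is certainly active. B-27 contains insulin and corticosterone, which touch the same pathways as the two drugs, while EGF withdrawal, nicotinamide, CHIR-99021 and DAPT can all alter growth or cell identity. The controls share these exposures, however. The background might have left too little proliferation to detect a decrease, but the supposed result shows that it did not. The effect could depend on this medium, which her wording already allows.

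The drugs also have other actions. Picropodophyllin, usually described as an IGF1R inhibitor, can disturb microtubules and arrest mitosis, and 10 µM dexamethasone is well above what saturates its receptor. That would matter if she attributed the result to a particular target. Yet reduced proliferation through microtubule interference is still reduced proliferation caused by the pair. She is also not claiming synergy or a return to acinar identity.

Finally, I consider whether the measurements could mislead. Treatment might alter EdU uptake, but lower Mki67 provides support that does not depend on nucleoside handling. Fewer cells would yield less RNA, but validated reference genes account for that, and KRT19 staining agrees at the protein level. Selective killing could change the population, and staining on day 8 cannot exclude every earlier death. Still, comparable death under continuing exposure makes toxicity a less convincing explanation for fewer surviving cells entering S phase.

I am fairly confident that the risk of an artefact is low, and I would go ahead as planned. With those results, she could conclude that the pair reduces proliferation and Krt19 expression in these organoids under these conditions.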